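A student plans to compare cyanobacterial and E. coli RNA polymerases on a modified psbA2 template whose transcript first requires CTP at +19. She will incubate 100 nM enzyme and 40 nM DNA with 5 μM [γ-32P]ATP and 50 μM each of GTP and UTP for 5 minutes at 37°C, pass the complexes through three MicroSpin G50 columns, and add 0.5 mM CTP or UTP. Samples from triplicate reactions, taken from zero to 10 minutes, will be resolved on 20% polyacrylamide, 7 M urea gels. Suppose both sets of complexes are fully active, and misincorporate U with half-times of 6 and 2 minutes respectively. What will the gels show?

I start with the label. Only the initiating ATP keeps its γ-phosphate, so each transcript carries one label, and withholding CTP should give an 18-mer whose intensity counts molecules.

Could the starting nucleotides pass through the columns and extend it? Even at a rough, modest 95% removal per column, three passes reduce 50 μM to about 6 nM. That is nearly 100,000-fold below the test UTP, and none of those nucleotides is the correct one for +19. Carryover cannot plausibly compete. The columns also exchange the buffer, so I would equilibrate them in transcription buffer to retain magnesium, as fully active complexes imply.

The UTP used to build the complexes could also misincorporate before the clock starts. It is tenfold more dilute than in the test, and mismatched nucleotides bind weakly, so I estimate half-times of roughly 60 and 20 minutes. Five minutes would then convert about 6% and 16%, or less once I allow time for initiation. That could give a faint band at zero, but would not change the decay rate of the remaining 18-mer.

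Finally, could trace CTP in the UTP mimic misincorporation? Correct addition is efficient enough that high-purity UTP matters, but nothing here suggests a contaminated stock, and the supposed half-times describe real U addition.

I expect a dominant 18-mer at zero, with most abortive products removed by the columns. CTP should chase it almost completely by the first sample, to 19 nucleotides or further if more Cs follow. UTP should gradually produce a 19-mer, with longer products only if the downstream sequence permits mismatch extension. Of the starting 18-mer, the cyanobacterial enzyme will have extended about 21% at 2 minutes, 50% at 6 and 69% at 10, against 50%, 88% and 97% for E. coli. The threefold rate difference should be clearly visible.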